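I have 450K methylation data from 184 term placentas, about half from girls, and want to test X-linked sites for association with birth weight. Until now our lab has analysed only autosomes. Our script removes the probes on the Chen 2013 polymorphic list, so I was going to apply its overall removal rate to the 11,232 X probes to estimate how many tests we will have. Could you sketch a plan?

Skip the scaling. It can predict over a thousand X losses, yet that polymorphic list contains no X or Y probes, even though its cross-reactive companion covers both. Your script would leave every variant-affected X probe in place.

Join each exclusion list to the manifest and count unique probes per chromosome, reading zero on X as missing coverage. Then switch to a recent variant annotation that demonstrably includes X. At minor allele frequencies above 1%, expect to lose roughly 150–180 X probes. Base your number of tests on the probes that actually survive filtering.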